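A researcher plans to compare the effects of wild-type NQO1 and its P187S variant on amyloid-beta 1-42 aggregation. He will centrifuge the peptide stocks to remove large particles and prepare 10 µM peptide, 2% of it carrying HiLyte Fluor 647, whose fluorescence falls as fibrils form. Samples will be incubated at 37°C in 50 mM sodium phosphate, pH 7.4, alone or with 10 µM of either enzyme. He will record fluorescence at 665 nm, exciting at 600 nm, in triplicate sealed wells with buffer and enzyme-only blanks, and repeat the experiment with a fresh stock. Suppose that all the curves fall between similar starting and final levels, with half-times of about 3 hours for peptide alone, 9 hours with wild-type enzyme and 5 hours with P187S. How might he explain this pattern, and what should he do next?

The label deserves consideration first, since a bulky, charged dye can alter peptide assembly. However, it is present on only one molecule in fifty and is identical across conditions. It could shift absolute half-times, but creating this ranking would require a strong, enzyme-specific effect through that small minority, which is unlikely. Similar starting and final signals also argue against appreciable quenching or dye sequestration by the enzymes, and their FAD absorbs negligibly at 600 nm.

The wells and air interface can nucleate amyloid, and added protein can coat both. This could contribute to the delay, although 10 µM of either enzyme should be ample for coating, making it a poor explanation for their difference. Sealing limits evaporation, while phosphate and centrifugation are common to all samples. No NAD(P)H is supplied, so catalytic turnover is not a plausible cause.

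Warm incubation matters more for P187S, which is less stable and holds FAD poorly. Losing a substantial fraction of folded protein over several hours is plausible, and would be an explanation for its weaker protection.

The likeliest reading is that NQO1 delays aggregation through chaperone-like binding, extending the half-time threefold, while P187S manages only about 1.7-fold. The similar endpoints suggest that neither prevents eventual fibril formation. He should next titrate both enzymes alongside an unrelated control protein, measure their FAD content and solubility after incubation, and test whether added FAD rescues the variant. Sedimentation and electron microscopy with unlabelled peptide would confirm the delay, and seeded reactions would help distinguish effects on nucleation from effects on growth.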